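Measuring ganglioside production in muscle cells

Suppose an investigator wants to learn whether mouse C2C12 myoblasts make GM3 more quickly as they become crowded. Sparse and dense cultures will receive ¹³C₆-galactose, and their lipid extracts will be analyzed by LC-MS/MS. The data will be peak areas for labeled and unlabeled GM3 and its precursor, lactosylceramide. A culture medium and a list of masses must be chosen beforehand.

A result based on one labeled sugar per molecule could badly understate synthesis. In human skin fibroblasts, where the pattern is known, most labeled lactosylceramide and GM3 holds two labeled hexoses, and M+6 represents less than a third of the labeled pool. Extra channels cost little, so record M+6 and M+12 in myoblasts as well. These lie 6.02 and 12.04 above the singly charged precursor, and their sum is the labeled signal.

Withholding glucose to favor the tracer may also backfire by reducing labeling. For a different cell type, let a short pilot select the medium. Give triplicate wells 2.5 mM tracer for 24 hours in media that differ only in containing 5 or 25 mM glucose. Determine both labeled amount per milligram of protein and labeled fraction.

When both are lower at 5 mM, work at 25 mM. When neither is lower and protein yield is adequate, either medium serves. When they disagree, choose the medium giving the greater labeled amount, since this experiment asks how much GM3 is made.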